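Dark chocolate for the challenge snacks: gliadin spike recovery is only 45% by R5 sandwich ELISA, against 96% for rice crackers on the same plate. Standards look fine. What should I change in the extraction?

Cocoa tannins are most likely binding the gliadin, so add a competing protein before extracting.

1. Add 0.25 g of gluten-free skimmed milk powder to 0.25 g of finely grated chocolate. Extract in 2.5 mL of Cocktail solution for 40 minutes at 50 °C, then add 7.5 mL of 80% ethanol and shake for an hour.
2. If recovery stays low, try about 5% fish gelatin and 2% PVP in the extractant.
3. Fat is a less likely culprit, but if extracts are greasy, centrifuge again and sample beneath the fat layer.

Compare both additives with your current method on one plate, including unspiked blanks, and aim for 80 to 120% recovery. Spike a finished extract too, since low recovery there indicates assay interference and calls for further dilution.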